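An enzymologist who sees a sugar-chain enzyme working slowly on paper and quickly on soluble chains would naturally call that substrate preference. I read that the enzyme probably gets stranded on the fibres. Albumin at a few percent can raise activity on paper, where the customary pinch is inadequate.

My other reading concerns receptors captured on streptavidin-agarose. Their ligand FGF1 can cling to the resin, though nobody knows why. Boiling releases it along with properly bound ligand, so a poor receptor resembles a good one. Both times, stickiness gets interpreted as molecular specificity.

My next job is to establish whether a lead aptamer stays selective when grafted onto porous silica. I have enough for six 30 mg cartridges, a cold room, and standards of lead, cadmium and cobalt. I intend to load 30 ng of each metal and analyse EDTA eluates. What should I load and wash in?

I too will be offering very little solute to a great deal of solid, where sheer numbers let weak sites rival strong ones. Silica and DNA phosphates correspond to the fibres and resin, and EDTA, like boiling, will pool everything bound. My instinct to minimise competing salts would leave those sites open, and I could credit the sequence with lead that any DNA would catch.

Albumin suggests blocking, but cannot tell me what works for metals. The particular fact I need is that DNA sorbents bind divalent ions indiscriminately in dilute buffer, and that magnesium chloride alone curbs this on Sepharose, probably by occupying nonspecific sites.

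I will therefore condition and load in 5 mM MgCl₂ at pH 6.0 and wash with 5 mL, all at 4 °C, checking the pH after adding acidic standards. A poly-T cartridge will run alongside. Sepharose gives roughly 80% lead recovery against 10% on control DNA, but silica could differ. I will assay all fractions, and accept the medium only if it clears cadmium and cobalt from the aptamer and most lead from poly-T.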